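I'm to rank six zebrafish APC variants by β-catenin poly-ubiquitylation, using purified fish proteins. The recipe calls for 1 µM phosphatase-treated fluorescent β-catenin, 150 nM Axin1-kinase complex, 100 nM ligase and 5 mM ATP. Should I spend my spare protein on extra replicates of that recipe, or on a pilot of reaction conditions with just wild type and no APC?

Phosphate already on the substrate is the obvious worry, but the phosphatase takes care of that.

What bothers me is how much machinery works regardless of the part I'm testing. An easily reached endpoint conceals partial failure. Worm lamin lacking a few phosphorylation sites still washes out of meiotic nuclei normally, possibly because the remaining sites suffice. My Axin1 complex might similarly carry weak variants, and replicates would only refine a tiny difference.

So I'll take the pilot. Human AXIN1 with unrestrained kinases makes APC variants look alike, and partly inhibiting GSK3 opens the APC effect to about sixfold. Fish proteins may differ, so I'll span 0 to 20 µM CHIR-99021, with 5 µM and 30 minutes as my first guess at this ATP level. If inhibition widens the ratio while leaving the baseline measurable, every variant and reference gets the best dose.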